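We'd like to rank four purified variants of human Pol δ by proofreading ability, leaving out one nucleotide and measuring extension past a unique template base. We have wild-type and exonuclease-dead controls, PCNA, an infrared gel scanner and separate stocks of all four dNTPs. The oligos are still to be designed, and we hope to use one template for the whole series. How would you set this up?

Settling on one template means letting one class of mispair speak for the enzyme's editing as a whole. That works if the intact enzyme removes those mispairs well. If it tends to leave them in place, your best and worst controls converge, and there's no scale left on which to rank anything.

For you, the stall base decides which mispairs form, and a related enzyme gives reason for care. Without dGTP, and with the other nucleotides at 200 µM, wild-type human Pol ε can get past a template C about as often as its exonuclease-dead counterpart. It inserts mainly A, possibly unnoticed by the exonuclease. Results elsewhere are mixed, and Pol δ may behave differently, but a similar weakness would make your defective variants seem healthy.

So let a pilot choose the template. Order four, each with a different unique base in the overhang, and treat A, G and T as the leading candidates. Match your two controls by polymerase activity with all four dNTPs. Then omit the complementary nucleotide, supply the others at 200 µM, and use a several-hundredfold excess of primer-template. Take samples each minute for four minutes at 37 °C, and express full-length product as a percentage of full-length plus stalled. If that percentage climbs, reduce enzyme or time. Rank your variants on the template that gives the widest reproducible gap between the controls.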